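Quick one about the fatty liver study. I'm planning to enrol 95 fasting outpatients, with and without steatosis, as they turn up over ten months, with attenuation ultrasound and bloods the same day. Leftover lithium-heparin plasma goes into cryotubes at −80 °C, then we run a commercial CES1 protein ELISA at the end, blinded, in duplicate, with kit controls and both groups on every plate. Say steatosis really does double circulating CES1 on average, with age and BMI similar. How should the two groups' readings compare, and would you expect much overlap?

I'll start with storage, since my oldest sample waits ten months. Protein degradation at −80 °C should be slight over that time, and if both groups arrive throughout, any loss is shared. Erasing a doubling would require the steatosis samples to lose half their signal relative to the others, which I find implausible.

Could the assay saturate? At roughly 10 ng/mL, a 100 µL well holds about 17 femtomoles of CES1, against perhaps hundreds of femtomoles of capture antibody. The actual concentration is uncertain, and the standard curve can flatten before the antibody runs out, but diluting and rerunning high samples handles that. Provided the kit accepts heparin plasma, I see no reason for compressed readings.

That leaves the spread. Duplicate error of roughly 10% is small beside a plausible between-person standard deviation of 0.6 to 0.8 in natural logs. A doubling shifts the mean by 0.69, or about one standard deviation.

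So I expect the steatosis group to read about twice as high, with substantial overlap. On that rough spread, 15 to 20% of controls would exceed the steatosis median, giving an AUC near 0.75. With reasonably balanced groups, 95 patients should show the difference clearly, though CES1 alone would classify individuals only moderately well.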